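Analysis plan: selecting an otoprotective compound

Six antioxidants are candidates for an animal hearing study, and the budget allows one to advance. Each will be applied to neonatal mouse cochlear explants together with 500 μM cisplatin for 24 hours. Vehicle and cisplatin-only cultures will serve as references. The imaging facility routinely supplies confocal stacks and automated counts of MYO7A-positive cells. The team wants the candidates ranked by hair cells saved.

The ranking will rest on structural counts. This exposure can nearly erase MYO7A staining in cells that are still present, probably by suppressing translation. Automated counts could therefore reward a compound that only keeps the marker bright.

1. We will add phalloidin, a nuclear stain and cleaved caspase-3 labeling. A bundle or cuticular plate above an intact nucleus will qualify a cell as present, regardless of MYO7A. Cells with caspase signal or fragmented nuclei will be classed as dying, after side views confirm their layer.
2. We will establish whether cisplatin alone removes hair cells. Little loss is expected at 500 μM, leaving little to rescue, so we will also test candidates near 100 μM, where cells do die.
3. Protection will equal the count with compound plus cisplatin minus the count with cisplatin alone, per 100 μm of matched basal turn, excluding dying cells.
4. Parallel cultures will spend 24 further hours in drug-free medium, allowing MYO7A to recover.

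A candidate will advance only if its structural benefit persists after washout. Protection in adult ears will remain untested.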